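A histidine midway along the membrane anchor marks certain Golgi proteins that still bind the targeting factor TRC40 after its binding groove is mutated to repel ordinary clients. Charge attraction may explain why the "dead" groove holds them.

Engineered T7 promoters in bacteria keep making product even when repressor is saturating. Models that assume silence overestimate repression, especially when polymerase is plentiful. Both cases show that how far something is off depends on what challenges it.

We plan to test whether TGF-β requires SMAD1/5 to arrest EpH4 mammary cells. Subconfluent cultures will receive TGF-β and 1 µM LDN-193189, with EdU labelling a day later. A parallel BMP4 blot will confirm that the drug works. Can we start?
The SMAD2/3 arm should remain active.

The block is checked under one challenge and used under another, so activity could survive unseen.

| Role | TRC40 | Promoter | Cells |
|---|---|---|---|
| Block | Mutation | Repressor | LDN-193189 |
| Easy test | Ordinary clients | Weak drive | BMP4 |
| Hard test | Histidine clients | Strong drive | TGF-β |

The logic is shared, though the mechanisms need not be. Continued arrest could be misread as independence from SMAD1/5.

LDN-193189 at this dose erases the BMP4 signal yet leaves some TGF-β-induced phospho-SMAD1/5, perhaps because inhibited ACVR1 still docks SMAD1/5 beside TGFBR1. Before starting, supplement it with 0.125–0.25 µM SB-431542. Blot TGF-β-treated cells at one hour, and adopt the smallest supplement that removes the induced phospho-SMAD1/5 while leaving phospho-SMAD2 largely intact.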